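Dark mitochondria in a leaf image might suggest that two proteins never meet there. Yet when each protein carries a fragment of a fluorescent reporter, exchanging the fragments can light up the missing compartment. On a tiny membrane protein, the tag possibly covers a delivery signal.

Structural biologists face something similar when measuring distances by magnetic resonance. A supposedly inert reference label can restrain a carrier protein's swinging arm, probably by sticking to the protein, and split the signals used for calculation. In both cases, the reporter changes the behaviour it reports.

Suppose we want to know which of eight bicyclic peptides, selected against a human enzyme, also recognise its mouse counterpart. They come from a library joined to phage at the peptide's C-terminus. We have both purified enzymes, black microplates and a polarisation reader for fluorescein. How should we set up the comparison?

Here too, observation means adding something, and additions can block contacts or make new ones. Fluorescein is the reporter, and the binding surface is as exposed to interference as the delivery signal or the arm. A hindered peptide could appear useless for mouse work. Nor need the penalty cancel between species, since the two enzyme surfaces differ.

Having carried phage does not qualify an end to carry dye. C-terminal fluorescein can turn nanomolar binding into micromolar binding, although the evidence is slim and the mechanism unsettled. Order both terminal conjugates and the unlabelled peptide. Titrate each enzyme into about 1 nM of each conjugate, and before declaring any peptide human-specific, confirm by surface plasmon resonance that its unlabelled form also binds the mouse enzyme weakly.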